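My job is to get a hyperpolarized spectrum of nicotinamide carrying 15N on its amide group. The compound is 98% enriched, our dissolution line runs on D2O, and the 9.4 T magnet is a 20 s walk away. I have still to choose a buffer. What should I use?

Sensitivity would be the obvious worry with nitrogen, but enrichment gives me plenty of spins.

Taking a nucleus through low field can expose it to relaxation that is barely apparent in the spectrometer. Nicotinamide's ring nitrogen can be wiped out this way at neutral pH, possibly by proton exchange, even in D2O. Its remedy is ordinary water at pH 12–13, although mixed experience elsewhere means that needs checking locally.

That problem requires the label to be in the ring. Mine is on the amide, which survives neutral transfer in D2O. I'll make up our normal neutral phosphate buffer in D2O, carry the sample over as usual, and measure the enhancement from the first small-angle spectrum and a thermal reference.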